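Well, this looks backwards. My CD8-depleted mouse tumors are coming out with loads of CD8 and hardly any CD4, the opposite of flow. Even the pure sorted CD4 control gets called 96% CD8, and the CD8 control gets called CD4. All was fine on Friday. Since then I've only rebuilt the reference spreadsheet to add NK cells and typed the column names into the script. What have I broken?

You've almost certainly swapped the CD4 and CD8 labels, most likely by typing the names in a different order from the spreadsheet columns. Pure controls being called as each other means the solver is separating them well and reporting the wrong names.

Print the CD8a, CD8b1 and Cd4 rows of the matrix as the solver receives it. If the column labeled CD4 has the high CD8 genes, compare it with the spreadsheet. If the spreadsheet is right, fix the list in the script. If it's also reversed, the profiles were pasted under the wrong headers, so re-import them. If the loaded matrix is right, look for a second list that labels the output in the old order.

Have the script read names from the file header and carry them through to the results, rather than just swapping the two outputs, since inserting NK cells may have displaced other labels too. Check that Ncr1 peaks in the NK column, then rerun both pure controls before the tumors.

If the mismatch isn't obvious, return to Friday's reference and script, confirm that they still work, and add the NK profile in code by joining on gene ID. Regenerate anything produced since the rebuild.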